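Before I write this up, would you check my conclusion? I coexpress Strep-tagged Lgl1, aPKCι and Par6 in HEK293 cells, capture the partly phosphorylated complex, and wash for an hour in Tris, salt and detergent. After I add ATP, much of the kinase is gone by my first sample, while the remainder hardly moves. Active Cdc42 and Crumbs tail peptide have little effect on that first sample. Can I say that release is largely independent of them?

The telling detail is the sudden drop followed by a plateau, after an hour without nucleotide. That suggests two populations. Kinase that lost its ADP during washing accepts ATP immediately, while kinase still holding ADP waits. Your first sample may therefore miss the very exchange step the regulators control. Reload with ADP before calling them dispensable or invoking a lost partner.

1. Equilibrate the washed resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Split it, giving one portion 10 µM ADP and the other no nucleotide. Try increasing loading times until release by ATP alone falls no further. From then on, avoid nucleotide-free rinses, which would undo the loading.
3. Challenge both portions with buffer, 100 µM ATP, regulators, or ATP with regulators. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide, and try each regulator individually too. Free ADP competes with ATP, so match their ratio across loaded reactions.
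4. Include AMP-PNP in place of ATP to ask whether nucleotide binding is enough.
5. Sample from zero to 15 minutes at 16 °C. A warmer, longer endpoint can let regulators release kinase without ATP.
6. Express kinase relative to resin-bound Lgl1 and to time zero. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P the resistant fraction. For unloaded resin, 1 − P approximates the empty fraction.

If loading shrinks the drop and the regulators bring release back, write that they promote ATP-dependent disassembly of the ADP-loaded complex. The exchange model is inferred from limited release data, and occupancy in cells is unmeasured, so a mechanistic claim needs a direct ADP dissociation assay. Should loading have no effect, consider partners, membranes or phosphatases.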